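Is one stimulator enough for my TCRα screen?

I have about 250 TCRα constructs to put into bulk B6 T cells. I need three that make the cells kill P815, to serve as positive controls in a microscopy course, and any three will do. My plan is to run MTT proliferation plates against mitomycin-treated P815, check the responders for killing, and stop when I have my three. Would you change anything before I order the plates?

Your plan is fine, because you need any three killers from a large panel.

The design goes wrong when someone wants all the killers, or wants to call the rejected chains inactive. With B6 cells and P815, a tumor-only metabolic screen overlooks roughly half of the chains that confer killing. For that job you would also stimulate with splenocytes of the tumor's MHC haplotype, take positives from either plate, and let killing settle it. Your job ends with three confirmed chains, and an overlooked fourth takes nothing away from them. A second stimulator would double your screening to find chains you don't need.

Here is how I would run it.

First, give the P815 cells 50 µg/mL mitomycin C for 60 minutes at 37°C and wash them well. Put 50,000 into each flat-bottom well with 100,000 transduced T cells, in a final 200 µL. Include each T cell culture on its own, and run untransduced and vector-only cells against the tumor too, since ordinary B6 T cells have an allogeneic response of their own.

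Next, read the MTT assay after 72 hours of culture. Shortlist constructs whose signal is significantly higher than both their unstimulated background and the two controls' responses to tumor.

Then test the shortlist for killing. Use 600,000 T cells and 300,000 untreated fluorescent P815 cells in 2 mL, leave them for 24 hours, and score dead targets with 75 µM propidium iodide. Do the same with a syngeneic tumor such as EL4. A construct qualifies if it kills P815 better than the untransduced and vector-only cells do while leaving EL4 alone.

In your records, list the remaining constructs as untested for killing. Order plates for the tumor-only screen, and stop at your third confirmed killer.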